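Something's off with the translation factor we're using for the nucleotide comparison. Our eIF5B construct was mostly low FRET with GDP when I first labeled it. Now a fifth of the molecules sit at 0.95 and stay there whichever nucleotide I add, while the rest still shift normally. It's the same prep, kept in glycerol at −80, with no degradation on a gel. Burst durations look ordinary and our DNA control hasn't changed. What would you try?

I'd label a fresh batch, keep it unfrozen, and compare it with the stored one on the same day with GDP. My best bet is that freezing and thawing has changed a fraction. Labeled EF-Tu, a related GTPase, can unpredictably develop a population at 0.9 to 1 after thawing, even when flash-frozen in glycerol. The cause is unknown, and eIF5B may differ. Misfolding or dye changes needn't show on a gel, and your DNA control and burst durations argue against the instrument or large aggregates.

Meanwhile, measure the old sample in 4 to 6 M guanidinium chloride. If the 0.95 peak disappears, suspect misfolding or noncovalent dye contacts. If it survives, suspect a covalent change, and add 10 mM DTT to test for a disulfide. Intact mass spectrometry can help identify other modifications.

In your existing data, compare stoichiometry, brightness and, if available, acceptor lifetime and anisotropy between the populations. An altered acceptor lifetime points toward the dyes, high anisotropy toward sticking, and extra brightness toward small oligomers, which size exclusion should remove.

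If fresh labeling cures it, store the protein unlabeled and label small batches shortly before measuring, keeping them dark on ice. Freeze leftovers only as backups, and check each thawed aliquot against your fresh GDP histogram, since one good aliquot doesn't validate the rest. If the peak persists, purify new protein, then try another dye pair.

For the nucleotide comparison, you can provisionally fit the 0.95 peak as a fixed component and report its exclusion, but it may overlap a real compact state, so confirm the key result with never-frozen material.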